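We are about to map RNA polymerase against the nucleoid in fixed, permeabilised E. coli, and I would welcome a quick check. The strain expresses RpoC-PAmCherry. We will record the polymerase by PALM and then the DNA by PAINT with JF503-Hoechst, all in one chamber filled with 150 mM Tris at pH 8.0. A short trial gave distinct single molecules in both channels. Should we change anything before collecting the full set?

Go ahead with your 150 mM Tris at pH 8.0, and keep it free of thiols.

Plain buffer is a missed opportunity when a rhodamine–Hoechst probe is imaged alone in fixed cells, or alongside Alexa Fluor 647 dSTORM. There, Tris with cysteamine gives brighter spots than PBS with similar binding times. Your chamber also contains PAmCherry, however, and reducing buffers can impair photoactivatable proteins. Adding cysteamine would put your polymerase map at risk, whereas JF503-Hoechst works in the solution you already have.

Record the PALM channel first, as planned. For the DNA, start with 400 pM probe and raise it towards 800 pM only if single molecules remain well separated. Take 10,000–15,000 frames under HILO illumination at 1–5 kW/cm², with exposures of 20–30 ms to suit binding events of about 20–50 ms.

Estimate nearest-neighbour precision for each channel from the unmerged data, and check that DNA localisations accumulate at a constant rate. Then merge consecutive localisations, correct drift, register the channels and build your overlay in the usual way.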